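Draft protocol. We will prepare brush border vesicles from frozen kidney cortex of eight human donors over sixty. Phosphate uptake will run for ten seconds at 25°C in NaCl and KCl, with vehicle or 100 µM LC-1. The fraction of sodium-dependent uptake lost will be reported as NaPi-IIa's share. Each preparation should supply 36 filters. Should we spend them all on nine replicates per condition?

Comments. The quantity being replicated is whatever one drug removes. If the drug reaches a second process feeding the same measurement, both are credited to one target, however often you repeat it. Microscopists face this with mirin: reversed DNA replication forks that reappear under this nuclease inhibitor are counted as saved from degradation, although it possibly also makes more of them form.

Here the second process is transport by NaPi-IIb and NaPi-IIc. LC-1 was published as a NaPi-IIa inhibitor but blocks all three SLC34 transporters, so your estimate would be precise and roughly 20–40 percentage points too high. Spend the filters differently.

1. Titrate LC-1 and the selective inhibitor BAY-767 from 1 nM to 100 µM on spare vesicles, looking for plateaus.
2. Run vehicle, BAY-767 and LC-1 in triplicate in both salts, with 1% DMSO throughout. This takes 18 filters per donor.
3. Subtract KCl from NaCl uptake to obtain V, S and P, respectively.
4. Report (V − S)/V as NaPi-IIa, (S − P)/V as NaPi-IIb/c and P/V as non-SLC34 transport.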